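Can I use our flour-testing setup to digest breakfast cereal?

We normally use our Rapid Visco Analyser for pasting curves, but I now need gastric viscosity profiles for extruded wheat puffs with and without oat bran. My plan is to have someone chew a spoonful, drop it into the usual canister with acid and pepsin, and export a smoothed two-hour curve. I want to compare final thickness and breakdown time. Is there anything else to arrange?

Best answer: You could end up reporting the drag on a wad of cereal as the viscosity of its digest. Chewing packs the puffs into a cohesive mass, which the paddle can sweep around a smooth canister without dispersing. Breakdown would look slow, and you couldn't correct the viscosity afterwards because neither the size nor the sign of the error is established.

Give the wad something to break against. Stick three plastic baffles, 1 × 1 × 50 mm each, vertically inside the canister, a third of a turn apart. They narrow the tightest gap from 1.9 mm to around 1 mm. Keep your regular paddle, as trimming it would probably undo the benefit.

Then work through these steps.

1. Test for free rotation and for adhesion in warm acid. During a practice digestion, look for cereal stuck to the paddle or hard bits jamming it. Settle on one baffle arrangement and speed.
2. Bin the first three chewed spoonfuls, then measure bolus dry matter separately for each cereal, as saliva uptake can differ.
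3. Calculate the load as grams of bolus = 3.1 / dry matter fraction. At 0.50, for example, you need 6.2 g.
4. Top up with water to 25% solids and combine 1:1 with gastric fluid, counting the pepsin and the acid needed for pH 3. You will have about 25 ml.
5. Run for 120 minutes at 37 °C and 120 rpm, capturing one point per second from the outset. Do three replicates per cereal and shuffle the order.
6. Neutralise with bicarbonate and check breakdown by same-day wet sieving, using meshes between about 3 and 0.25 mm.

Also, skip the smoothing. The sharp peaks probably come from fragments snagging at the baffles, and when they stop is your rough indicator of breakdown time. They won't tell you fragment size or number. Take thickness from the final baseline, and treat it as comparative because the geometry has changed. These are workable settings that haven't been optimised, so the practice run matters.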